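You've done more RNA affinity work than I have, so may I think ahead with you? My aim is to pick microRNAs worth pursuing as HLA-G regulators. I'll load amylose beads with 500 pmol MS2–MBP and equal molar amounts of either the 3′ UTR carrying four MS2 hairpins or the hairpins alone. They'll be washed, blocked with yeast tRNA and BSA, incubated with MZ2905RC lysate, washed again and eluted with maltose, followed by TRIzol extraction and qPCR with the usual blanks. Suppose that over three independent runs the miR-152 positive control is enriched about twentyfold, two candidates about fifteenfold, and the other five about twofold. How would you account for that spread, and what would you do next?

The first thing I notice is that your baits are matched by moles, so the UTR beads carry more RNA than the hairpin-only beads, roughly three to five times as much depending on the construct. That offers more surface for incidental pairing and for sticky RNA-binding proteins, even after blocking. It could easily account for twofold enrichment. Could it give fifteenfold? General stickiness should lift most microRNAs to a broadly similar degree, and five of yours stay near twofold in the same eluates. The other two sit about sevenfold above that level, close to miR-152, over three runs, so extra length is a poor explanation for them.

I'd read the spread as two candidates associating selectively with the UTR and five near background. Weak binding remains possible for those five, but I'd set them aside. I wouldn't make anything of fifteen versus twenty, since that is less than half a qPCR cycle.

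Next, I'd find the likely seed matches for the two strong candidates, mutate them and repeat the pull-down. Each candidate should drop towards background when its own site is lost, while miR-152 stays enriched provided its site is intact. Then test whether binding produces repression, using mimics with wild-type and mutant UTR luciferase reporters. Finally, use mimics and inhibitors in HLA-G-expressing cells and measure HLA-G mRNA and surface protein, with miR-152 and a scrambled sequence alongside. Both candidates are worth that work.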